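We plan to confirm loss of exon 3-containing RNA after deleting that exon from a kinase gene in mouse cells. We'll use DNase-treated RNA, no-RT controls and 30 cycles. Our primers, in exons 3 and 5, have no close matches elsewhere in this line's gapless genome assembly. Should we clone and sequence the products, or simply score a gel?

Genomic carryover is the usual worry, but your DNase step and controls cover it. Scoring a gel does mean trusting position, which unlike molecules can share. Lipid-linked LC3B protein, for example, can run with a soluble intermediate and be overcounted. In mouse Rap1a knockouts, transcribed retrocopies, spliced messages reinserted into the genome, similarly supply a normal-sized band although the gene is disrupted.

For that to happen, another locus must carry your primer sites. Your line's own complete assembly contains none, so blank knockout lanes are the proper expectation.

Simply score the gel, with wild-type cDNA and a housekeeping reaction alongside. A band in wild type and none in the knockout answers your question.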